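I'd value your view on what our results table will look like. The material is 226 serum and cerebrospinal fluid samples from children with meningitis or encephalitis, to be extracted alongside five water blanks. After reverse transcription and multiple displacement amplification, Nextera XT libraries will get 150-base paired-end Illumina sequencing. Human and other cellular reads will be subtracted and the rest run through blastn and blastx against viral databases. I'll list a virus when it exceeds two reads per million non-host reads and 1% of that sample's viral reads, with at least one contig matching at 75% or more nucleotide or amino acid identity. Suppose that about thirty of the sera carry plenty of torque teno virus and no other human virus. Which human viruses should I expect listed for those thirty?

I picture a torque teno genome going through this. It is a small, single-stranded DNA circle, protected by its capsid while the serum waits. Extraction frees it, reverse transcription leaves it intact, and the displacement polymerase then runs around it repeatedly for hours. By the time Nextera cuts up its double-stranded copies, it should dominate the viral reads.

Could I mistake those fragments for another human virus? Scattered base errors will disappear in the consensus, and a chimeric contig will still mostly match its parent. A spurious hit would need a contig at 75% identity and over 1% of a very large viral total, which is unlikely. Conserved stretches might match related anelloviruses, but best-hit assignment should generally return them to torque teno virus.

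Could fragments arrive from another library during pooled sequencing? Index misassignment, roughly 0.1 to 1% spread across a pool, could pass two reads per million. It would rarely reach 1% of the viral reads in these particular sera, and the blanks will help reveal heavier contamination.

I would expect torque teno virus alone as the human virus listed for essentially all thirty, possibly under several species or genotype names. Because it is common in healthy children, its presence would not establish the cause of illness.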